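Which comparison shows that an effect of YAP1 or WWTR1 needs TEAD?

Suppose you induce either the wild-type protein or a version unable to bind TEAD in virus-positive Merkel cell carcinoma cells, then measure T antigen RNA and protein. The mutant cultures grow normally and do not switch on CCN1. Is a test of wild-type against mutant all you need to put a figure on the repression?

Best answer: No, because that comparison combines two effects. Wild-type protein lowers T antigen expression, but the mutant can push it upward, making the gap larger than the actual repression. Normal growth and silent CCN1 do not rule this out.

Give both constructs a neutral reference by inducing GFP from the same vector, and keep uninduced cultures of all three lines. Sample RNA near day 3 and protein near day 6. Work out log2(induced/uninduced) for each line, then subtract GFP's value from the wild-type value and from the mutant value. Present those two results separately, using two-sided tests.

The wild-type result is your figure for repression, and you can expect transcripts to fall by about half. If the mutant result is zero or positive, TEAD dependence is supported, although the repression could be indirect. If both fall similarly, consider a TEAD-independent effect or overexpression stress.

Nobody knows why the mutants raise T antigen, and the evidence covers very few cell lines. Check it in yours by both qPCR and western blot.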